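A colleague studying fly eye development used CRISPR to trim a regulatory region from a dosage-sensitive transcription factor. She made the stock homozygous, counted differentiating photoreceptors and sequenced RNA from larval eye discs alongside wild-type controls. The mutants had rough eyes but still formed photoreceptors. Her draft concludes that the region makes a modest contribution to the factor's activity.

The word "modest" needs a protein measurement behind it. Removing a region involved in self-repression can leave cells with double or triple the normal supply of an impaired factor. That excess may preserve photoreceptors while still leaving the eye rough.

She should order a null stock straight away and mate heterozygotes of the two lines, recovering deletion-over-null larvae with null-heterozygous and wild-type siblings. Next she should stain equally staged disc cells with an antibody to an intact part of the factor. Null clones can supply the background if null animals die early. Relative abundance is (mutant − null)/(wild type − null).

The paper's central contrast should set wild type against either homozygotes or deletion-over-null flies, according to which has abundance closer to one. Both deserve photoreceptor counts. If the single-copy mutant has less protein and fewer photoreceptors while null heterozygotes look almost normal, compensation is likely. If it still overexpresses, even its defect may be too small.

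Support for this concern comes from one mammalian protein, and normal staining in her homozygotes would vindicate her design.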